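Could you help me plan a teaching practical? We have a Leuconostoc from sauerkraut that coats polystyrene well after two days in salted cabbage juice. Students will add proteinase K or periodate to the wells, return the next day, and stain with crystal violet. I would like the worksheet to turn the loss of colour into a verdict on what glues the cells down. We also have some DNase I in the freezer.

Let the worksheet allow for gained colour too. Protease and periodate can deepen staining, possibly because cells loosen, stay attached and bind more dye. Include the DNase, since DNA may anchor even two-day-old films and salty spent juice need not stop the enzyme. Have students subtract cell-free blanks and divide each treatment by its complete-buffer control. Values below one support a role for that polymer, while values above one prove neither growth nor the polymer's absence. Evidence is sparse and strains differ, so rehearse first and count attached cells for any treatment that darkens.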